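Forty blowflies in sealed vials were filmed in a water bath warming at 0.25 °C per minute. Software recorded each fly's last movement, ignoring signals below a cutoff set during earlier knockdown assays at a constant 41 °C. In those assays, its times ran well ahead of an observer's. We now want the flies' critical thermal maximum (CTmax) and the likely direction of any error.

The recorded endpoint is the later of two events: the last detected twitch and the last false detection. Missed twitches advance the first, but one bubble after coma overrides them all. Warming water plausibly produces artifacts that a constant-temperature cutoff misses, so overestimation is likelier here, despite the early knockdown times. Temperature error equals ramp rate times timing error, so twelve minutes late adds 3 °C. Evidence for this direction is limited. Establish it for each assay type by scoring a subset manually and calculating automated minus manual values.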